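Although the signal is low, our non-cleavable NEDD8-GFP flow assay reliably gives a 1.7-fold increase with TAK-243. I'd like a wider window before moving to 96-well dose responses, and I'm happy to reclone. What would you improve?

If NEDD8 joins GFP directly, first add a spacer of about eight residues, ideally trying two sequences. The direct fusion is nearly dark in mammalian cells, and a spacer can restore fluorescence while preserving rapid degradation.

I'd reclone as NEDD8-spacer-GFP-IRES-mCherry under EF1α and make a stable pool sorted for a narrow mCherry range. Stronger expression helps against autofluorescence, while the ratio reduces noise.

- Subtract the background of untransduced cells. Readings of 170 and 100 over a background of 65 are really a threefold change.
- Try 1 µM TAK-243 for 2, 4, 6 and 8 hours, and take the longest exposure with good viability, since the reporter needs time to accumulate.
- Blot matched samples to check that fluorescence tracks the fusion band. Free GFP may supply much of your current signal. If it persists, remove GFP's own start codon and check the junction for cleavage.

If it stays dim, switch to mNeonGreen, keeping the spacer. Then run half a plate each of DMSO and TAK-243. A Z′ above 0.5 means you're ready, even at 1.7-fold.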